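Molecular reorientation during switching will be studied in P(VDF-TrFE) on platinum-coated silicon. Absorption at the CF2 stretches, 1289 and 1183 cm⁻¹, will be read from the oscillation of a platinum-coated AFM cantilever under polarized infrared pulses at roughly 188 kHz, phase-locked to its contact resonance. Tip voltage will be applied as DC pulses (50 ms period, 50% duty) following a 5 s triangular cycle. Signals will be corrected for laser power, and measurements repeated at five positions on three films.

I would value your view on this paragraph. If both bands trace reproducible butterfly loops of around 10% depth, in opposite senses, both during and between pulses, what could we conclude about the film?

If these loops were misleading despite power correction and replication, the likeliest culprit would be the conversion of absorption into cantilever motion. Electrostatic force, piezoelectric strain and trapped charge can alter contact stiffness and damping, and phase locking follows the resonance frequency without holding its gain constant. This could produce reproducible butterflies of 10%, even between pulses. However, a gain change multiplies both bands alike, so it cannot raise one while lowering the other. It could distort their depths, but would not explain their opposite senses.

A second possibility is that the readings between pulses merely carry over the response under bias. Each 25 ms interval contains about 4,700 laser pulses, while a contact resonance with a quality factor of roughly 100 settles in about 0.2 ms. With ordinary lock-in and tracking settings, there is ample time to separate the two states. Direct field-induced band shifts should also largely vanish when the bias is removed.

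The remaining question is whether absorption can see switching at all, since an exact 180° reversal leaves it unchanged. That makes the two oppositely poled states look alike, but leaves intermediate orientations visible, which is just what gives a butterfly. The symmetric stretch at 1289 cm⁻¹ has its transition moment along the CF2 dipole, while the antisymmetric stretch at 1183 cm⁻¹ is perpendicular to both that dipole and the chain. Rotation about the chain therefore trades one absorption for the other.

The loops would thus support hysteretic reorientation of CF2 dipoles about the chain axis, persisting for at least the 25 ms between pulses. With the infrared field mainly normal to the film, a dip at 1289 cm⁻¹ and a peak at 1183 cm⁻¹ near the coercive voltages would indicate that some dipoles pass through more in-plane orientations. This is compatible with 60° steps, although the 10% depth alone fixes neither the angle nor the switched fraction.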